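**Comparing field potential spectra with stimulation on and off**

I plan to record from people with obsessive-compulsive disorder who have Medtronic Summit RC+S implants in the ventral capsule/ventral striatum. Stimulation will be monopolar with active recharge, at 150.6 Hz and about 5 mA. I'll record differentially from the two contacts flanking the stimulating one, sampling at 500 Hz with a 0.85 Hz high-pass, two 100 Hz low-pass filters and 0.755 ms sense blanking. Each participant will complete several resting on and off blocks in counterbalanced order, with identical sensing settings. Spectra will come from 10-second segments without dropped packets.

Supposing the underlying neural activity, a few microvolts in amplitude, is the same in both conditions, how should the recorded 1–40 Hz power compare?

The comparison depends on whether the recording chain stays linear during stimulation. At 5 mA into roughly a kilohm, you are driving volts beside contacts that must resolve microvolts. Flanking contacts cancel much of this, but even a 0.1% imbalance leaves millivolts. Blanking and active recharge remove most of the pulse, although a recovery transient can outlast 0.755 ms, and 100 Hz filters only partly attenuate 150.6 Hz.

My main concern is how quickly that residual changes. The RC+S converter tracks changes in voltage and has a limited step size, so a steep transient can cause slew overflow without obvious clipping. The resulting errors are nonlinear and spread power across the spectrum, including low frequencies. An error of just 0.1% of a millivolt-scale artifact would rival your neural signal. With this high current and fairly short blanking, I think overflow is likely in at least some leads, depending on how well their contacts are matched.

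Aliasing is a smaller concern. At 500 Hz, the third harmonic folds to 48.2 Hz, outside your band, while the tenth folds to 6 Hz and the twentieth to 12 Hz. Those high harmonics should be strongly filtered, but distortion can regenerate them. Narrow peaks could be masked, whereas a raised floor cannot be notched out.

I would therefore expect higher recorded 1–40 Hz power with stimulation on, despite identical neural activity, probably as a broad low-frequency rise with some narrow peaks. Its size will vary between leads and needs measuring. Before collecting the blocks, ramp the current in each lead while checking the device's slew overflow indicators and raw traces. Try longer blanking, around 2–2.5 ms, and 1000 Hz sampling if telemetry allows, then use the same settings in both conditions. If overflow persists, lower the current or use the period just after stimulation stops, once the amplifier has settled.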